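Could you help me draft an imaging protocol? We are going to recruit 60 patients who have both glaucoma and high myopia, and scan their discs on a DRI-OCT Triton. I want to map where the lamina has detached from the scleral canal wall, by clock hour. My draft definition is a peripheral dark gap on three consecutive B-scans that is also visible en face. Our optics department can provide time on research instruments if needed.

An OCT image is formed by interfering light returned from the eye with a reference beam. In conventional detection, the signal depends on the polarization of that light as well as its amount. Tissue can therefore return light and still look dark. On the Triton, this can create an almost vertical band beside the lamina that meets every part of your definition and survives frame averaging. The likely source of the polarization change is birefringent scleral collagen.

The band does occur in highly myopic glaucomatous eyes, although myopia has not been shown to make it more likely. Apply the following plan at every axial length.

First, keep your definition as a screen. Most gaps it finds will persist on further testing. Note each one's clock hour and nearby vessel landmarks.

Second, ask the optics department for polarization-diversity OCT, which records two orthogonal channels. Have them balance the reference beam powers and collect 512 × 256 A-scans across 6 × 6 mm, saving the complex signals E1 and E2.

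Third, make two reconstructions of that volume. The one proportional to |E1 + E2|² behaves like conventional OCT. The one proportional to |E1|² + |E2|² is independent of polarization and lacks the false band.

Fourth, use your landmarks to recover the Triton gap in the conventional-style reconstruction. If you cannot find it there, you have not yet tested it, because you may be on the wrong slice.

Fifth, and most important, view that exact position in the independent reconstruction, both on B-scans and en face. Reject the gap if signal fills it. If it remains and no vessel shadow accounts for it, it is a probable structural defect.

Plot only those surviving gaps as disinsertions on your clock-hour map. List untested ones separately under the Triton's name as "Suspected laminar disinsertion; birefringence artifact not excluded."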